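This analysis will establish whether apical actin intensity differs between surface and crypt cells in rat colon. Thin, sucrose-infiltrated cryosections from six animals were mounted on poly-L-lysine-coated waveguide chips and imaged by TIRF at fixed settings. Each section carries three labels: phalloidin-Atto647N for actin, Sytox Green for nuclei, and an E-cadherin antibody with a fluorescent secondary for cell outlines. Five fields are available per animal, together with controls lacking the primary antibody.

All three channels will be analyzed from the same section. Separate sections are called for on waveguide chips when phalloidin would otherwise be combined with a CellMask membrane dye, because that pairing leaves bright deposits that can inflate actin measurements. Here the outlines come from an antibody, and phalloidin combines cleanly with antibody and nuclear labels. The use of Atto647N is not in itself a reason to restain. The preliminary bleach used for chip-bound membrane dye is likewise unnecessary.

Fields will undergo routine checks for focus, folds, saturation and uneven illumination, and the antibody signal will be checked against its controls. We will outline cells using E-cadherin and nuclei, assign each to surface or crypt by position, and draw an apical band of constant width. Actin intensity will be the mean phalloidin signal in that band minus the local off-tissue background. Bright actin features will be retained.

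Values will be averaged by compartment within each rat. We will report the mean of the six paired differences with its 95% confidence interval.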